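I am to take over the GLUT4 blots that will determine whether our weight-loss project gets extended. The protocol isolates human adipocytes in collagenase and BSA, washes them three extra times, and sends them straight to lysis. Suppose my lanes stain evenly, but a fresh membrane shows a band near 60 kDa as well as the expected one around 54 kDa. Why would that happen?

I would suspect leftover BSA. It can survive those washes and produce a false band there with some antibodies. Nonspecific binding by the primary or secondary is the likely explanation, but that isn't settled. Retained albumin also counts as sample, so my even lanes could be underloaded.

I'll blot 0.03–3 µg of pure BSA alongside the lysate to see whether my antibodies detect it. For the extension decision, I'll use new cells digested and washed without BSA, checking their yield and integrity the first time.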